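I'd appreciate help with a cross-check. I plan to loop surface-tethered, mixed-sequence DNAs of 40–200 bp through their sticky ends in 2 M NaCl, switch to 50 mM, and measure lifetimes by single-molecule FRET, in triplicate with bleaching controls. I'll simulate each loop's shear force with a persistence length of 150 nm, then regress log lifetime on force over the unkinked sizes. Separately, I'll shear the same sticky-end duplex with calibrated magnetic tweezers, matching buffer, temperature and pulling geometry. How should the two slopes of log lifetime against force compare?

The FRET signal reports how long the sticky-end duplex survives under the load it actually bears. It does not measure that load, so the force axis for the loops comes entirely from the simulation. The tweezers have an independently calibrated axis. With the same duplex, buffer, temperature and geometry, the slopes should agree provided that the simulated forces are right.

An assumed persistence length is usually a minor concern, since an error of 10% changes the slope by a similar amount. Here, however, the value is 150 nm, whereas mixed-sequence DNA in 50 mM NaCl has a persistence length of about 50 nm, which is about 150 base pairs. This looks like a mix-up of units, and neither salt nor ordinary sequence variation could supply a factor of three.

For a tightly bent elastic loop, force scales approximately as persistence length divided by contour length squared. As a rough estimate, a 100 bp loop exerts 2–3 pN, but the simulation would assign it 7–8 pN. The measured lifetimes stay the same while the force axis stretches about threefold. Thermal fluctuations make the factor inexact, especially for the longest loops, but the plot will still look nearly straight. Neither triplicates nor bleaching controls would expose the error, and the size at which the line breaks could be almost unchanged.

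Hidden kinking could also flatten the slope, by relieving force. That is unlikely to matter over the larger, unkinked sizes, but it would be a tempting false explanation, because the mismatch will appear even with perfectly elastic DNA.

Both slopes should be negative, with the loop slope only about one third as steep as the tweezers slope, implying a distance to the transition state about three times too small. The simulation should be rerun with a persistence length near 50 nm, after which the slopes should approximately agree.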